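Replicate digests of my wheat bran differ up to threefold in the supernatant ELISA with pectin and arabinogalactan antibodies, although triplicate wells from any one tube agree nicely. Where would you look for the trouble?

I'd look first at how the bran is sampled, then at how the digests are stopped and cleared. Agreeing triplicates put the variation upstream of the wells.

- The portions may differ. Bran separates into flakes and starchy fines with different wall compositions. Mill it to pass a 0.5 mm screen or finer, mix well, and weigh at least 50 mg per tube, scaling the buffer to match.
- Fine particles may be carried over. Spin at about 15,000 g for 10 minutes, take a fixed volume from between the pellet and any fatty layer, and spin that again.
- Heat stopping, if you use it, may be uneven. Heating the slurry gelatinises starch, while underheating leaves enzymes active during coating. Heat can also remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal from raw grass material, probably by precipitating protein-linked glycans, so spinning first may not help. Bran may differ, so compare heated and unheated portions of a no-enzyme supernatant with each antibody. If they agree, heat the supernatants together at 95 °C for 10 minutes in screw-cap tubes. Otherwise chill, spin cold and freeze, thawing on ice just before coating because the enzymes remain active.
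- Digestion may vary because of clumping or settling. Wet the bran thoroughly, add enzyme from a master mix, and rotate the tubes end over end.
- The coating may be overloaded. Arabinoxylan, starch and protein compete with your scarcer antigens for the plastic, so try 1:20, 1:100, 1:500 and 1:2,500, and work where signal falls with dilution.

The quickest check is to respin your highest and lowest supernatants and run two independent dilution series of each beside the original material, in neighbouring interior wells. If respinning closes the gap, it was particles. If fresh dilutions alone close it, suspect dilution error, overloading or plate position. Mix thawed samples well first, because freezing concentrates solutes unevenly.

If the gap persists, measure total sugars with phenol and sulfuric acid. Sugars that track the ELISA point to sampling or extraction, while similar totals make epitope loss or coating interference more likely. Then digest four or five portions of milled bran with no-enzyme controls. Should those still scatter, switch to destarched alcohol-insoluble residue, keeping the aqueous washes because they carry soluble arabinogalactan.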